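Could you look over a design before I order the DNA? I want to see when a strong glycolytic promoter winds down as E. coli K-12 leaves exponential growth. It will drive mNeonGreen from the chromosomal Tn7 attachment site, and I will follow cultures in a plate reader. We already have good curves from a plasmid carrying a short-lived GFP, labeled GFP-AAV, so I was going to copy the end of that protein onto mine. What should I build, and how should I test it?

Build mNeonGreen with ASV instead. These endings are ssrA degradation tags, and they run from LVA, the fastest, through AAV to ASV. Your plasmid curves do not predict what one copy will do. On the chromosome, AAV can wipe out the signal from a strong promoter, probably because proteases destroy the smaller protein supply before it matures. Also, mNeonGreen is unusually sensitive to tagging. Even with ASV, expect a half-life around an hour and a little over half the untagged brightness.

1. Confirm that your strain has functional ClpXP, since both ASV and AAV depend on that protease.

2. Integrate ASV-tagged and untagged versions at the same site with the same promoter. Try AAV only as an additional strain.

3. Compare them with the nonfluorescent parent. Even untagged signal may be only about ten times background. If only the tagged reporter is dark, suspect excessive degradation, and weaken the tag or raise expression.

4. Check that the strains are sensitive to chloramphenicol and spectinomycin, remembering your integration markers. Add both drugs to stop translation, then read fluorescence and optical density every ten minutes for three hours.

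5. Subtract background, normalize to optical density, and divide tagged by untagged signal. The time at which this ratio halves is your half-life. If you change fluorescent proteins, expect slower decay. A slowly maturing one such as mScarlet-I may brighten at first.

6. Repeat the measurement in exponential and early stationary phase. The rates may well be similar, but do not assume that they extend to prolonged starvation.

7. Confirm that the reporter follows a known shutoff, such as one you have verified by measuring the transcript.

The evidence for this starting choice is narrow and comes from Salmonella, and other labs have had mixed results. Your species, locus or expression level could favor another tag, so let these controls settle the choice.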